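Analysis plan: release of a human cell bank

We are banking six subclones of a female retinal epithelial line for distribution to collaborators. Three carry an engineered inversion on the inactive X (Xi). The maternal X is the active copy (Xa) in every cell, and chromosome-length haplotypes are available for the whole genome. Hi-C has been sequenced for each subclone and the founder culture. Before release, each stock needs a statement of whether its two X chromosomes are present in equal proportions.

The customary estimate treats every Hi-C read as coverage and divides by the founder's value. However, contacts within a chromosome can overrepresent the Xi, and an inversion that changes folding may enlarge this excess. Division by the founder could then leave a false gain.

We will therefore count only trans pairs, which join different chromosomes, omitting those between the two X homologs. Pairs must be deduplicated, with mapping quality of at least 30 at both ends. Each end will be assigned a haplotype from its own variants.

Within each library, Xi/Xa will be the paternal/maternal count ratio on X divided by the paternal/maternal ratio of summed autosomal counts, after clearly imbalanced autosomes are removed. Stocks will be reported as balanced if the departure from 1 lies within the scatter of identically normalized autosomes.

Support for this approach is limited to a few related mouse lines, and its sensitivity to rare abnormal cells is unknown. We will verify ratios in genomic DNA and obtain absolute counts by karyotyping.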